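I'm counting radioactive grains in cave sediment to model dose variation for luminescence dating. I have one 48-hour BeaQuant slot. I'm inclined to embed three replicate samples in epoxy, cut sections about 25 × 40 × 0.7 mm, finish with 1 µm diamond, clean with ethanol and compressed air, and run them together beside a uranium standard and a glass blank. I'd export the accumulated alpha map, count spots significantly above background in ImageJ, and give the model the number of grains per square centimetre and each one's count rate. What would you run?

Your weakest step is treating every significant spot on the accumulated map as a grain. The BeaQuant is a gas detector with your sample facing a strong electric field, so dust, pits or charge on insulating epoxy could produce local bursts of false events. Summed over 48 hours, a burst can look just like a zircon. Polishing and cleaning reduce that risk, but smooth glass will not reproduce the surface of embedded sediment. I cannot say how common such spots will be, but timing should separate most of them, since real grains count steadily, discharges cluster, and radon daughters picked up during cleaning decay away.

The other issue is what your model needs. Alphas locate uranium and thorium within a few tens of micrometres of the surface. If you are dating etched, sand-sized quartz, dose variation comes mainly from betas, including those from potassium feldspar, which an alpha map cannot see. Your counts are therefore a valid input for the uranium and thorium hotspots only. Splitting the slot to map betas is tempting, but they would be blurred through 0.7 mm of sediment, and you would lose counts from your faintest alpha sources.

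The rest looks sound. Your sections are much thicker than the alpha range, so small thickness differences will not alter emission. The standard checks detector response, and three replicates show sampling variation. Burial depth will dim some grains, so their rates represent surface emission rather than total activity.

I would run your sections, standard and blank for the full 48 hours, but save the time-stamped events as well as the map, arranging this with the operator beforehand. Bin each candidate spot by hour, or more coarsely if it is faint, and discard bursts and any early decaying excess. Give the model only spots that remain above background at a rate consistent with steady Poisson counting.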